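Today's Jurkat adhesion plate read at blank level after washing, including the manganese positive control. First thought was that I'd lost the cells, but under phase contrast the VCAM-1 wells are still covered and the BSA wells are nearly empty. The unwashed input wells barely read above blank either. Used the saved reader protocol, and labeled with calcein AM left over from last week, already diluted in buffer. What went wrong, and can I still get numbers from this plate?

The leftover calcein AM is the likely culprit. It hydrolyzes in aqueous buffer and then can't enter cells. Your dim input wells show that labeling or detection failed, while the microscope shows that adhesion worked.

Look at the cells under a FITC filter. Dark cells confirm failed labeling. If they are bright, check the reader for roughly 485 nm excitation, 520 nm emission, adequate gain and the correct read direction.

You can probably rescue the plate if the cells are still alive. Gently add fresh calcein AM to 2 µM final in all wells, including inputs and cell-free blanks, incubate for 30 minutes at 37°C and read without washing. Match volumes and use serum-free buffer, since serum esterases raise background. If the inputs contain serum, give them matching blanks and treat percent adhesion as approximate.

Photograph the wells first, so that you can count cells in fixed fields whatever happens. Fixing and staining with 0.1% crystal violet also gives relative adhesion, but loses the input reference.

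Next time, dilute the dye just before use from single-use aliquots in dry DMSO stored at −20°C, and read some labeled cells before plating.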